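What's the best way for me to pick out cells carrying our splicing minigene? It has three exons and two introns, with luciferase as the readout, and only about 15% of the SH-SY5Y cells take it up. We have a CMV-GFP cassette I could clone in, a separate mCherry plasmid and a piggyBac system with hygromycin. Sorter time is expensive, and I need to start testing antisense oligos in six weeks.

I'd make a stable pool with piggyBac and hygromycin. It needs no sorting, should fit within six weeks, and leaves you only the oligo to deliver in each experiment.

1. In weeks one and two, clone the minigene into the transposon with its own promoter and polyadenylation signal. PiggyBac moves as DNA, so the introns stay intact. Meanwhile, run a kill curve from about 50 to 400 µg/ml hygromycin and choose the lowest dose that kills everything in seven to ten days.
2. Transfect several wells of a six-well plate at roughly three parts transposon to one part transposase. Your 15% uptake is enough. Include untransfected and no-transposase controls.
3. Start selection after 48 to 72 hours and continue for 10 to 14 days. SH-SY5Y cells dislike being sparse, so pool survivors into a smaller well and add conditioned medium if needed. Don't pick clones, which costs time and introduces position effects.
4. In weeks five and six, expand, freeze vials and check the isoforms by RT-PCR with a vector-specific primer. Confirm that luciferase tracks splicing, ideally with a known active oligo, and include scrambled and viability controls.

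If the pool is slow, start with transient transfections. Only cells carrying the minigene produce luciferase, so you may need no enrichment at all. Cotransfect a second, distinguishable luciferase for normalization and read at 24 to 48 hours. This is also a good way to work out oligo delivery during selection, starting at about 10 to 100 nM with lipid for charged chemistries.

The mCherry plasmid, at about one part to five of minigene, is useful for checking transfection or for a single sort if you need enriched cells quickly. I'd skip cloning in CMV-GFP, since it still requires sorting and a strong neighboring promoter can alter minigene expression.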